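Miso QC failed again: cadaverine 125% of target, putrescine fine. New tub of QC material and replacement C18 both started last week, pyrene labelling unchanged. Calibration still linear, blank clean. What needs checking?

Check first for something coeluting with cadaverine on the new column. A replacement C18 can shift selectivity enough to merge a miso component with one analyte, while the blank and calibration still look perfect. If your label is pyrenesulfonyl chloride, histamine is a good candidate. It can give three widely separated peaks, the last just after cadaverine, and your retention table may list only one. Tyramine is another candidate. The close runner-up is the new tub, which may really contain more cadaverine or have inherited the old lot's target.

Confirm that the target belongs to this lot, then label extracts of both tubs and run the same vials on both columns, with calibrants on each. If the excess appears only on the new column, it's the separation. If the new tub reads high on both and the old one passes, it's the material. If only the new tub on the new column fails, that lot probably contains an interferent the old column resolved. Overlay the traces too, looking for a shoulder, a changed integration baseline or a small neighbour that has vanished.

If the old column or tub is gone, rerun the QC with the gradient about half as steep around cadaverine. In any case, inject separately labelled histamine and tyramine under your usual conditions, noting every peak across the whole gradient. Good spike recovery won't clear the method, because a hidden peak adds equally to spiked and unspiked results.

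For coelution, keep the shallower gradient or try a 5 to 10 °C change in column temperature, aiming for a resolution of at least 1.5, then recalibrate. If you also report histamine, sum its confirmed peaks in both standards and samples. For a tub problem, homogenise it, test several portions and confirm the value by LC-MS or an independent method before changing the target. Freeze single-use portions, since miso can keep producing amines. If neither explains it, prepare fresh cadaverine stock, as a weak stock gives linear calibration and high results. Check the salt correction, since the dihydrochloride is only 58% free base.

Meanwhile, hold cadaverine results obtained since the last passing QC.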